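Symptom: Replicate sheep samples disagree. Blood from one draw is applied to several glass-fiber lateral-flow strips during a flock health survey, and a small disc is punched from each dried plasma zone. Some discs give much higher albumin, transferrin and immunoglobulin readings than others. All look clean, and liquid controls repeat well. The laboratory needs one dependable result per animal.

The likely cause is punch location. Material within 5 mm of the red cells can deliver almost double the protein, with a mild decline thereafter. Replace discs with one full-width cutting that runs from 5 to 20 mm beyond the red front. If an animal's replicates still move up or down as a whole, multiply each reading by their mean total protein divided by that strip's total, and retain the raw readings. These distances come from sparse human data, so verify them by assaying sheep strips in 5 mm steps.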